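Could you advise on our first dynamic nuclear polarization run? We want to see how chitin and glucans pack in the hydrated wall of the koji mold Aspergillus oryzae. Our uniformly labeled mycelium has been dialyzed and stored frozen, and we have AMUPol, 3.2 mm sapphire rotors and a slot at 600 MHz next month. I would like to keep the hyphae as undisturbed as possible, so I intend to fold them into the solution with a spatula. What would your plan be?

Folding mycelium into the solution is the usual instinct, but it can yield no enhancement even after prolonged mixing. The radical apparently needs mechanical help to reach the dense wall. Grinding can give about thirty times the signal, worth roughly 900-fold in time, so put it ahead of gentleness.

Dissolve fresh AMUPol to 10 mM in d8-glycerol/D2O/H2O, 60:30:10 by volume. Combine 50 µL with about 5 mg of moist hyphae and work them thoroughly with a mortar and pestle for the full 10–15 minutes. Load about 3 mg and cool to around 100 K.

Begin your slot with matched cross-polarization spectra, microwaves on and off. At 99–105 ppm, look for an intensity ratio near 30 and a buildup time of 3–5 seconds. Those benchmarks have limited backing, so confirm them for koji before committing to long acquisitions. If only glycerol is enhanced, grind again. If nothing is, troubleshoot the radical and microwaves.

To find out whether you have disturbed the wall structure, record conventional spectra before and after grinding.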